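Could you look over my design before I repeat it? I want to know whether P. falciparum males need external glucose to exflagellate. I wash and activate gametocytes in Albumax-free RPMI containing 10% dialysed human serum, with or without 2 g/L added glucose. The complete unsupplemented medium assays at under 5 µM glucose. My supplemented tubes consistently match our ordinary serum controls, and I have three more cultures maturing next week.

Keep your design, including the 10% serum.

Serum spoils this comparison when it brings its own glucose. Ordinary serum at 10% supplies roughly 500 µM, enough for full exflagellation, while leaving serum out makes even glucose-fed males unreliable. That combination is the reason for dropping to about 0.1% with ordinary serum.

Yours is dialysed, and the finished medium contains under 5 µM glucose, far below the half-maximal requirement of around 100 µM. Your supplemented tubes also show that it still supports exflagellation. Diluting it would solve nothing.

For each culture, wash three times at 37°C in the medium that tube will be activated in. Work quickly and give both arms equal time, since ATP falls during glucose deprivation. Activate at room temperature with 100 µM xanthurenic acid and count centres at 20 minutes, leaving out males that have only rounded up. Express the counts relative to that culture's ordinary serum control. Include a tube that gets glucose back at activation, to check that washing left the cells capable of responding.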